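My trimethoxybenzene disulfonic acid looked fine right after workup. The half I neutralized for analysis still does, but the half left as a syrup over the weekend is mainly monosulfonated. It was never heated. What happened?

It has almost certainly desulfonated in its own acid. Aromatic sulfonation is reversible, and three methoxy groups make the ring easy enough to protonate that it can lose a sulfonic acid group at room temperature, especially if yours is the 1,3,5 isomer. A syrup provides concentrated strong acid with enough water for hydrolysis, and any leftover sulfuric acid helps. Your neutralized half is the control: without the acidity, it survived.

To confirm, neutralize a little syrup and compare both halves by NMR in D2O, which also rules out a reaction during analysis. Desulfonation gives an extra aromatic proton with all three methoxy groups intact.

For the next batch, I'd avoid isolating the free acid:

1. Quench onto plenty of ice and neutralize straight away, keeping the mixture below about 10 °C, since warm aqueous acid encourages the same reaction.
2. Bring it to about pH 7 with sodium hydroxide or carbonate. If there is much sulfuric acid, use calcium carbonate, filter, wash the cake thoroughly and exchange with sodium carbonate.
3. Concentrate only once it is neutral, rechecking the pH as you go, then try crystallizing the disodium salt from aqueous ethanol. Store it dry.
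4. If you need the free acid, pass a cold, dilute solution of the salt through a washed, strongly acidic cation exchange resin and use it the same day without concentrating. Remove inorganic sulfate first, because the resin turns it into sulfuric acid.

The syrup is probably recoverable. Neutralize it now, since the remaining sulfonic acid group can come off too, then dry the salt thoroughly and put it back through your sulfonation conditions, trying a small portion first. The half you already neutralized is good material, so check whether your next step can take the salt directly. If it can, you need never handle the acid again.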